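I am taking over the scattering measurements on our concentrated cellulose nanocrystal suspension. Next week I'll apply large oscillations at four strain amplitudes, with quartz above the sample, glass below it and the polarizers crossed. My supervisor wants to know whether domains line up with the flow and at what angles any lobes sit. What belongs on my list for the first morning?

I'll start with nothing between the plates. An empty cell can show streaks near 90° and 270° despite crossed polarizers, exactly where I would look for flow alignment. Turning the lower plate can bring them in and out of view, so one dark frame won't reassure me. I need frames all the way around, with the beam position, polarizers, exposure and gain set as for the real runs.

If any frame is streaked, I'll try cleaning or a clear stretch of plate, then go around again. Running one sample before and after will tell me whether its pattern changes.

Should streaks linger, I can cut out their sectors before plotting intensity against azimuth. The blanks will set the widths, and all four amplitudes will share one mask and scattering-vector band. Real scattering there goes too, so I'll list the missing angles. The four-lobed pattern of concentrated suspensions under this kind of shear survives masking, and I'll quote angles wherever all four peaks show up reproducibly.

The suspension stays in its vial until I've looked through that full turn.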